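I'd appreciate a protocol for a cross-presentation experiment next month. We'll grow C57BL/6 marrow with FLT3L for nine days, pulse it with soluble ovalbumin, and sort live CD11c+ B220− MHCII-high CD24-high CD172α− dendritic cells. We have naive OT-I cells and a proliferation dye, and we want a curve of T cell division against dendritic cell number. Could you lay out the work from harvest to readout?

Draw a clean boundary around the CD24-high CD172α− cells, because that determines which subset your curve describes. On the CD172α+ side, the MHCII-high cDC2 gate can be about half CD115+ CX3CR1+ precursors, which take up antigen readily but are poor at priming naive T cells. People sorting that side have reason to stain for those two markers. You are collecting cDC1s, whose gate is already negative for both, so your panel is sufficient.

1. Harvest the cultures on day 9 by gentle pipetting, and count the live cells. Set some aside as a no-antigen control.
2. Incubate the rest with 100 µg/mL ovalbumin for 30 minutes at 37°C. Wash thoroughly to remove free protein, and handle the control cells identically apart from the antigen.
3. Block Fc receptors for 20 minutes at 4°C.
4. Stain for CD11c, B220, MHCII, CD24 and CD172α for 30 minutes at 4°C. Wash, add your viability dye, and filter the suspension.
5. Gate live single cells, then CD11c+ B220− cells, then MHCII-high cells. Sort the CD24-high CD172α− population into cold complete medium.
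6. Label the naive OT-I cells with the proliferation dye, wash them, and put 25,000 in each well of a round-bottom plate.
7. Recount the sorted cells and add them in a twofold dilution series, with replicate wells. Include T cells alone and T cells with unpulsed dendritic cells.
8. Culture for three to five days, keeping the same duration across repeats.
9. Stain for viability and CD8, and measure dye dilution in live T cells. Use the wells containing T cells alone to locate the undivided peak.

Plot division against the number of dendritic cells plated, and report the curve as cross-priming by cDC1s from FLT3L cultures.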